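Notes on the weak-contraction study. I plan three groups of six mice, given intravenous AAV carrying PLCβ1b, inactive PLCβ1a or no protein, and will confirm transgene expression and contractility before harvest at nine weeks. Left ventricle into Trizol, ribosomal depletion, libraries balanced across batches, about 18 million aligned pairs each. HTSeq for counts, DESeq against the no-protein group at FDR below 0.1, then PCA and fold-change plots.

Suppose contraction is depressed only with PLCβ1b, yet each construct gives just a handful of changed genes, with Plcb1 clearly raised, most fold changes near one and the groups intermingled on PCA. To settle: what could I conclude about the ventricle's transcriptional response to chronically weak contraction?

A short gene list could reflect DESeq's conservative testing, and another package might add some borderline genes. To change the picture, though, it would have to uncover a substantial response that is absent from both the fold changes and the PCA, neither of which depends on the significance test. That is unlikely. Raised Plcb1 confirms that the samples carry the intended difference, and the contractility measurements confirm the phenotype.

Limited sensitivity is the other concern. Six hearts per group at this depth should reveal roughly twofold changes in reasonably expressed genes, including a conventional fetal stress programme. Small shifts or changes confined to rare cells could escape, but myocytes supply much of ventricular RNA, so a strong myocyte response would not be diluted away.

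The supported conclusion is that, at nine weeks in this model, the ventricle contracts weakly with little change in its relative transcript abundances. Depressed contraction therefore need not provoke broad transcriptional remodelling. This fits a mechanism acting through signalling, phosphorylation or calcium handling, without proving one or excluding an earlier transient response. Any genes shared with PLCβ1a probably reflect overexpression, and fold-change confidence intervals will show how large an effect could have been missed.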